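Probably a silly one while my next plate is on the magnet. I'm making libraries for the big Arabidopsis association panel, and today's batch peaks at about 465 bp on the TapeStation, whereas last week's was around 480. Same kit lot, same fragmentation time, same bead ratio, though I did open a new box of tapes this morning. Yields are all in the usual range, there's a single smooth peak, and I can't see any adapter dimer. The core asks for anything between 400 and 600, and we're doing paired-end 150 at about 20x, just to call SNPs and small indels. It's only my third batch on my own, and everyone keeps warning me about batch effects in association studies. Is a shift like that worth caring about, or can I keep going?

Keep going, your libraries sound fine. A shift from 480 to 465 bp is about 3%, which is within normal variation for TapeStation sizing and for preps done by hand. The new tapes alone could account for it. A single smooth peak, normal yield and no dimer are just what you want, and you're comfortably inside the core's range.

After subtracting roughly 130 bp of adapters, your inserts are around 335 bp rather than 350, which makes no practical difference to calling SNPs and small indels with paired-end 150 at 20x. The batch effects people warn about come from larger differences, such as in depth or chemistry, especially when they line up with phenotype or population. The best protection is to randomise accessions across plates and record each one's batch, so note the peak size and tape lot and get back to your beads.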